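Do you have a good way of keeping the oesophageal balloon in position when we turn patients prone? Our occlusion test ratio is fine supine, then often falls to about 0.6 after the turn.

I'd secure the catheter well, but recheck the filling volume before moving it. Turning prone takes the weight of the heart off the oesophagus and changes the pressure around the balloon, so a ratio of 0.6 can reflect the wrong volume even when the position is unchanged.

Before the turn, record the depth at the nostril, usually around 35 to 45 cm, and mark the catheter. Tape it to the nose and again to the cheek with a little slack, using skin prep because secretions loosen tape. Keep it separate from the feeding tube, disconnect and cap the pressure line, and have whoever manages the airway guard it during the turn.

Once the patient is settled, check the mark, look for kinks or a loop in the mouth, and zero the transducer. Empty the balloon, open it briefly to atmosphere, inflate it fully to unfold it, then withdraw to the working volume. If the ratio is still low, titrate in steps across the catheter's range, roughly 0.5 to 2 mL for a Cooper or 2 to 6 mL for a NutriVent. Choose the smallest volume that gives the largest tidal swing. Underfilling is a common cause of a low ratio, and a volume that needs repeated topping up suggests a leak.

Repeat the occlusion test, aiming for 0.8 to 1.2. In a passive patient, compress both sides of the rib cage gently during an expiratory hold, using the same technique each time. Cardiac oscillations often shrink when prone, so that alone doesn't mean displacement.

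If the mark has moved or titration fails, advance into the stomach, confirm a pressure rise with gentle abdominal compression, and withdraw into the lower oesophagus, retesting every 1 to 2 cm. Record the prone depth and volume for the next session. If you still can't get an acceptable ratio, set the ventilator by plateau and driving pressure and leave those oesophageal values out.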